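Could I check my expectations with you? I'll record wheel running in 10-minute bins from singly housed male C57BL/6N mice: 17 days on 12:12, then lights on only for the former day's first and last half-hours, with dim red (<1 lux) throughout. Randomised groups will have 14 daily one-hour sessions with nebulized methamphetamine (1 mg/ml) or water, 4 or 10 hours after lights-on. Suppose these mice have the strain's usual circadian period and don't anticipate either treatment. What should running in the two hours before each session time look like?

Let's draw the day with lights at hours 0 to 0.5 and 11.5 to 12. Our two windows are hours 2 to 4 and 8 to 10, both now dark apart from the red light. We need to know whether they still fall in the mouse's rest phase.

Removing the daytime light could let the clock move. C57BL/6 mice have a period slightly under 24 hours, so if they escaped the pulses, they would start running roughly 10 to 30 minutes earlier each day and could invade the later window within two weeks. But we have kept light at dawn and dusk, where it does most of its entraining. An animal drifting early meets the dusk pulse in its early subjective night and is delayed, and half an hour of ordinary room light can readily supply the small correction needed. Onset would have to advance by more than two hours to reach our later window, whereas we expect it to settle near the dusk pulse. A flip into the other dark interval is also unlikely, since the established night already occupies the longer one.

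Could the red light or darkness itself provoke running? Mice are very insensitive to red below 1 lux, and it is constant, so it gives no time cue. Losing daytime light removes some suppression of activity, but the clock still promotes rest. Handling, mist and methamphetamine can all arouse the mice, but that follows the session, and the drug is essentially cleared long before the next day's window.

So, without anticipation, we should see little or no running before either session time, with occasional brief bouts, no progressive build-up, and similar levels in methamphetamine and water groups. The later window may be slightly busier, so we compare each group with its time-matched water control. Most running should remain in the former night.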